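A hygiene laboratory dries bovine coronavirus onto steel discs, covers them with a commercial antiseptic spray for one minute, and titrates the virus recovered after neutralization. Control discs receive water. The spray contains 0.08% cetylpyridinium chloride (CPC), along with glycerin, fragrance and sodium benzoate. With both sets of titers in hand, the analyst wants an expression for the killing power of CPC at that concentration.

Each treatment gives a reduction R = log10(control titer / treated titer). Killing depends on available CPC, which benzoate probably lowers by promoting micelles. So, even when the excipients kill nothing, R(spray) = R(CPC) − S, where S is their suppression.

This equation has two unknowns, and replicating the spray cannot separate them. The spray may therefore greatly understate CPC.

Measure R(CPC) directly on discs, matching concentration, pH, soil and time. Then add benzoate back and calculate S(benzoate) = R(CPC) − R(CPC plus benzoate). A positive value beyond replicate variation indicates antagonism.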